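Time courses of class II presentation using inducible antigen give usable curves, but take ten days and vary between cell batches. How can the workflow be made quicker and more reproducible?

The biggest gain usually comes from staggering the inductions so that every time point finishes together, then reading them all with one batch of frozen T cells. This removes day-to-day assay variation and much of the handling.

- Bank single-use vials of both cell types. Freeze T cells about two weeks after restimulation and rest them overnight after thawing. Keep presenting cells in log phase, within a fixed passage range.
- Trim the course to five or six points, using your existing curves to cover baseline, rise and plateau.
- Shorten the readout. Intracellular IFN-gamma staining takes a five to six hour coculture, with brefeldin A added after the first hour or two. Overnight ELISA is easier for many samples.
- Standardise induction with one serum lot (tetracycline-free for tet systems) and single-use inducer aliquots. Check antigen and surface class II each run, and re-sort if expression is patchy.
- Include uninduced cells, fully induced cells and a peptide titration on each plate. Expressing responses as peptide equivalents corrects for T cell sensitivity and reveals saturation.

If you only need the rate of epitope replenishment, skip the days spent accumulating antigen by stripping cells that already present it. For B-lymphoblastoid cells, use 0.131 M citric acid, 0.066 M Na2HPO4, pH 3.1, for 20 minutes on ice, as brief washes tend to spare class II. Neutralise with medium, wash, reculture and compare fixed samples with unstripped cells. Confirm survival and near-zero starting recognition for each epitope and cell type.

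If you need the induction kinetics themselves, start overlapping runs. If staggering is awkward, fix each harvest in 0.5% paraformaldehyde for ten minutes, quench with glycine, wash well and assay together. Check first that your T cells respond adequately to fixed targets.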